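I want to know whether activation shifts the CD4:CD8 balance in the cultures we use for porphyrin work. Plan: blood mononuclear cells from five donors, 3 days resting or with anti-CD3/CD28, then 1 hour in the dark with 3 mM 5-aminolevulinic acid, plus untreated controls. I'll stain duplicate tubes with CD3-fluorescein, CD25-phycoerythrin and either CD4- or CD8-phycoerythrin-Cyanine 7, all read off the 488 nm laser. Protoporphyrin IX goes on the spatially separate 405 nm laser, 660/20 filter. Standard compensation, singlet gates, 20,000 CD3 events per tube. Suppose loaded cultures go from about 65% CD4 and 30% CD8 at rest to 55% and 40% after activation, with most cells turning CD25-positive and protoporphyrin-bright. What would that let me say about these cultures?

The obvious reading is that activation shifts these cultures towards CD8 cells, with the CD4:CD8 ratio falling from about 2.2 to 1.4.

What could undo that is protoporphyrin fluorescence entering the antibody channels, since the activated cells are also the bright ones. To mimic this shift, it would have to push about a tenth of the T cells across the CD8 gate. However, protoporphyrin is excited far less efficiently at 488 nm than at 405 nm, and the separate laser spots keep its violet-excited signal apart from the antibody signals. Its emission peaks near 635 nm, with a weaker band near 705 nm, so it largely misses fluorescein, phycoerythrin and the Cyanine 7 window around 780 nm. Any residual signal is small beside bright CD4 or CD8 staining and can be compensated.

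The numbers also argue against spillover. CD4 and CD8 are read in the same channel in separate tubes, so added fluorescence would inflate both. Instead, one falls as the other rises, and they total 95% in both conditions. Counting error at 20,000 events is well under one percentage point.

The shift therefore stands, provided it is consistent across the five paired donors. An hour of loading is too short to remodel the population, and the untreated cultures should show the same proportions. Three days of activation has left these cultures about ten percentage points richer in CD8 cells, although percentages alone do not distinguish greater CD8 expansion from CD4 loss.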